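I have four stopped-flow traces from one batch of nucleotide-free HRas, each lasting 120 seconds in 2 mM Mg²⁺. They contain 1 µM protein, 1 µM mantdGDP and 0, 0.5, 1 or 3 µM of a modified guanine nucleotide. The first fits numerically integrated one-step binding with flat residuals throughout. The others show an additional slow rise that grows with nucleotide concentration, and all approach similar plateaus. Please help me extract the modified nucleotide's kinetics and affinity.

Traces like these arise when two ligands race for an empty site. Protein that captures mantdGDP lights up immediately. Protein that captures the unlabelled nucleotide stays dark until that ligand leaves and the much tighter probe takes over. Adding competitor therefore moves amplitude from the fast phase into the slow one.

This reading needs amending when some empty protein converts slowly from a form that cannot bind, which produces an extra rise even with probe alone. Your competitor-free trace follows one-step binding for the entire 120 seconds, so the ordinary competition model is appropriate.

1. Enter two reversible reactions in a numerical fitting program: HRas + probe ⇌ HRas·probe, and HRas + competitor ⇌ HRas·competitor.

2. Assign each trace its concentrations after mixing. Begin with all the HRas free and available, and both complexes at zero.

3. Hold probe dissociation at about 10⁻⁴ s⁻¹, because two minutes of data cannot define so slow a process. Take the starting probe on-rate from your existing fit. Try 5 µM⁻¹ s⁻¹ for the competitor's on-rate, and the reciprocal of the slow rise's time constant for its off-rate.

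4. Describe fluorescence as offset + scale × [HRas·probe], and fit the four traces simultaneously with common rate constants. The division between fast and slow amplitudes mainly determines the competitor's on-rate, and the pace of replacement determines its off-rate. The numerical model also handles rebinding and ligand depletion, both of which matter at these concentrations.

5. Divide the competitor's off-rate by its on-rate to obtain Kd.

6. Inspect the residuals at each concentration, and restart from different guesses to see that the solution is stable.

Your similar plateaus are what a weak competitor should give, since the probe eventually occupies nearly every site. If one set of constants reproduces all four curves, report those values with their uncertainties.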